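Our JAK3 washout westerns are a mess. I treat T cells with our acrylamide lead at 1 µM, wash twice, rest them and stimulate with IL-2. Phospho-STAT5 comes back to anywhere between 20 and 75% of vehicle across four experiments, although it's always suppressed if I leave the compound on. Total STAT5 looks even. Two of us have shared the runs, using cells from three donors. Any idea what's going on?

Most likely you're seeing newly made JAK3. It turns over within a few hours in activated T cells, so signalling can return even when the inhibitor never lets go. I'd consider the sources of scatter in this order:

1. Resynthesis differs between runs. Rest time, donor and activation state all affect it. Use cells on the same day after activation, standardise the IL-2 starvation and time the rest from the first wash.
2. Washing leaves variable amounts of compound. From 1 µM, even 1% carryover could inhibit. Wash three times in at least 10 mL of warm medium containing serum, and change tubes, since compound sticks to plastic.
3. Labelling is incomplete. Suppression with compound present can reflect reversible binding, so it doesn't prove full covalent occupancy. Fix cell density and serum, and compare one and two hours of treatment.
4. Stimulation or harvesting varies. Even total STAT5 won't reveal phosphate loss. Use one IL-2 batch at a saturating dose for exactly 15 minutes, lyse cold with fresh phosphatase inhibitors and quantify unsaturated bands.

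First sort your four results by operator, donor and actual rest time. Then have both of you process one donor's cells side by side, stimulating at 0, 1, 4 and 8 hours after washout. Give each time point an identically washed vehicle control, and include ritlecitinib as a covalent benchmark and tofacitinib as a reversible one.

Suppression at time zero followed by recovery alongside ritlecitinib supports resynthesis. Immediate recovery with only your lead and tofacitinib suggests incomplete labelling. Persistent tofacitinib inhibition points to poor washing, and you can test carryover of your lead by putting its final wash on untreated cells. A gap between the two of you means handling.

If it remains unclear, add cycloheximide during a four hour rest, with its own vehicle control because it can lower signalling itself. If that blocks recovery, your compound is behaving normally, and I'd report a recovery curve for each donor.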